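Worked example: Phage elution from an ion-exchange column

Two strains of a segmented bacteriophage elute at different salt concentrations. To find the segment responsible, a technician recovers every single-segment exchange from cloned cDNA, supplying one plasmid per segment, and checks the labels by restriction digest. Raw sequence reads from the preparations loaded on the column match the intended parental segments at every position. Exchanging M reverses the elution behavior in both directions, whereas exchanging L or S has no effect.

Digest typing can mislead when a stock is isolated from a coinfection by limiting dilution. Such a stock may retain both parental forms of a segment or carry unnoticed substitutions, and it needs sequencing and renewed purification before a trait is assigned.

In this example, each phage began with only one version of each segment, and the material tested has the expected sequence. Neither source of error is present. The ordinary rule therefore applies: identify the segment whose exchange transfers the trait in both directions. The elution difference is assigned to M.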